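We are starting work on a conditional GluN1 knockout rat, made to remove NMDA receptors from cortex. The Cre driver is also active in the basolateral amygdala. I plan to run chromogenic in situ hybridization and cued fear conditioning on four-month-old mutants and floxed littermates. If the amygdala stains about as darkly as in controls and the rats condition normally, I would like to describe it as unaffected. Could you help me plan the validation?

The usual validation pairs a stain with a behavioral test, but neither establishes that individual neurons have working receptors. Cre-positive CA1 can stain almost normally, with memory intact, while about half its pyramidal neurons lack detectable spontaneous NMDA currents. That is established for adult CA1 in one line with one probe. Your rat amygdala needs its own measurement, so treat even slight fading as possible substantial deletion.

I recommend scoring single neurons, although this scoring has not been checked against an independent single-cell measure of deletion.

1. Prepare slices from several mutants and floxed littermates at four months. Record blind to genotype, sampling every nucleus your claim covers.
2. Voltage-clamp principal neurons at −77 mV in magnesium-free solution containing 15 µM glycine, 12.5 µM gabazine, 1 µM CGP55845 and 100 µM ZD7288.
3. In cells with clear spontaneous events, add 20 µM NBQX to block AMPA receptors. Score a cell positive if slow events persist and 50 µM D-AP5 abolishes them. Score it negative if NBQX eliminates all events.
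4. Examine the controls. If many are negative, spontaneous events are unsuitable here, and you should use evoked currents instead.
5. Before claiming receptor loss, evoke synaptic currents in negative cells and controls, with and without NBQX, before any D-AP5 goes on. An AMPA response without the NMDA response seen in controls supports real loss. A clear NMDA response means you missed receptors.

If nearly all mutant cells are positive, give an upper confidence limit on the negative fraction, noting that positive cells may still have reduced currents. If controls are positive and many mutant cells are negative, report that fraction with its confidence interval and drop the word "unaffected", however well the rats condition.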